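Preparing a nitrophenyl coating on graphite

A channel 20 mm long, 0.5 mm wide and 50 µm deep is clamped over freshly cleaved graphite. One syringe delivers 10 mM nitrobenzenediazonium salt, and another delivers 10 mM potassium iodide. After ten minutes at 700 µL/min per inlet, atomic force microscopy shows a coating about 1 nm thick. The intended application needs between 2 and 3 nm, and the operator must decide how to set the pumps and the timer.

Find the intermediate flow that gives the thickest film, hold it there, and add further thickness by running longer. Start near a residence time of 0.2 seconds, calculated as channel volume divided by total flow. For this 0.5 µL channel, that means 75 µL/min per inlet.

Turning the pumps far down can leave just another monolayer. The likely reason is that the reaction producing aryl radicals also produces iodine, which traps them. Radical concentration is then roughly the production rate divided by k[I₂], with k about 10¹⁰ M⁻¹ s⁻¹, so it can fall as iodine accumulates in lingering liquid.

The evidence locating the optimum is limited, and geometry and concentration can shift it. Test 25, 75 and 225 µL/min per inlet for five minutes each, and measure scratch depths at the same channel position. If an outer setting wins, test beyond it.

Then extend the run at the best flow, which supplies more radicals without altering the steady solution composition. Growth after the first layer is slow, so allow around two hours to approach 3 nm.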